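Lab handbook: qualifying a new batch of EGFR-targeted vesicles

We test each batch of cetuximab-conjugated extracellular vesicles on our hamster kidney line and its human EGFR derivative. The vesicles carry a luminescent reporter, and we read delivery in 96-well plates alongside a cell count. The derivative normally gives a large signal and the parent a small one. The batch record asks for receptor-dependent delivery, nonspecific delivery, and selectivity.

Take background from receptor-blocked wells of the same line. The parent may have hamster EGFR that our antibody recognizes, even though cetuximab does not bind mouse EGFR.

1. **Give both lines vehicle, vesicles, and vesicles plus free cetuximab.** Always include the blocked parental wells, because they show whether the small parental signal is really nonspecific.

2. **Add the cetuximab an hour early and maintain it throughout.** The epitope must stay occupied. Begin around 80 µg/mL and titrate to a plateau, since incomplete blocking inflates background.

3. **Include an isotype competitor and vesicles bearing an irrelevant antibody.** The isotype should not inhibit, and blocked signals should approach those of the irrelevant vesicles. These controls check that blocking is specific and complete.

4. **Normalize to cell count and subtract each line's vehicle blank.** This corrects for plating and baseline differences. Call the unblocked result U and the blocked result B.

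5. **Calculate within each line.** Record U − B as receptor-dependent delivery, (U − B)/U as the dependent fraction, and B as nonspecific delivery. State selectivity as U/B in the derivative. Subtracting the parent from the derivative estimates only the gain from adding human EGFR.

6. **Inspect parental U − B.** A reproducibly positive value suggests delivery through hamster EGFR. A contribution around 1% of the derivative's signal hardly affects corrected delivery, but it can distort background and selectivity tenfold if true nonspecific uptake is very low. Use luminescence, because counting positive cells can hide it.

7. **Stain the parent, ideally with cetuximab.** Staining supports the explanation, but only knockdown or knockout confirms it.

The hamster evidence is narrow and genetically unconfirmed, and vesicles may have substantial nonspecific uptake, so measure the blockable share yourself. The parent is an acceptable background if blocking leaves it unchanged and both lines have similar nonspecific uptake.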